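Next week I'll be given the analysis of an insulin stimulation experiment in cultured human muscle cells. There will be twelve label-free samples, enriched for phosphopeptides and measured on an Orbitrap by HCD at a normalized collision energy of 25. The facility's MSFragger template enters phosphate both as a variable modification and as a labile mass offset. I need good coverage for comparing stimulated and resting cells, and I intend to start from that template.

Is there any reason to change it? I would if these spectra were acquired at a collision energy of 35–37. Up there, much of the phosphate comes off, and a search with labile offsets alone collects more matches than a hybrid one like this template.

But my samples are label-free and the energy is 25. In that setting, hybrid and fully labile searches come out level, so I'd gain nothing by deleting the variable modification. Hybrid is also modestly ahead of a conventional search, which gives me a reason to keep the offsets. The template already fits the job.

I'll leave phosphate on serine, threonine and tyrosine in both forms, with labile mode enabled, and search all twelve files together. Percolator will do the validation, and I'll filter at a 1% false discovery rate. After the facility's routine site localization and quantification, I can get on with comparing the insulin-treated cells against the resting ones. I'll write in the project record that the template is to be used unchanged.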